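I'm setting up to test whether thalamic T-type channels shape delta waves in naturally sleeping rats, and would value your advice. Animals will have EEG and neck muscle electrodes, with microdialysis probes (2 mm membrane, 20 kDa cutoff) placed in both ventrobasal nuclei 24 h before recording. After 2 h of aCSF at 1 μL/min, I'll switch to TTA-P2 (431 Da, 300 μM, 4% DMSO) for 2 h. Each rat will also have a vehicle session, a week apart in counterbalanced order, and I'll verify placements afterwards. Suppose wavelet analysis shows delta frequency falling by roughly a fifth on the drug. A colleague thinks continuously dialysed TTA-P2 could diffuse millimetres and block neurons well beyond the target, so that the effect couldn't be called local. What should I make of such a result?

I picture a TTA-P2 molecule entering the probe. It spends seconds to a minute beside the membrane, and most of its neighbours leave through the outlet. If roughly a tenth cross, the adjacent tissue sees tens of micromolar at most. That is well above the submicromolar levels that block T-type channels, so the colleague's concern deserves a calculation.

If the molecule stayed in extracellular fluid, it could wander roughly 2 mm in two hours. But it is lipophilic and crosses the blood-brain barrier, so minute by minute it lodges in membranes, which slows it, and meets capillaries, which carry it off. It is also diluted into an expanding volume. Assuming clearance over minutes, I'd expect concentration to fall severalfold every few hundred micrometres, giving effective block out to very roughly 0.5 to 1 mm. That is about the scale of the ventrobasal complex, with some reach into the adjacent reticular and posterior nuclei. Blocking neocortex would require active concentrations several millimetres away, which is unlikely. Nor should it return through the blood in useful amounts: both probes together carry only about 31 μg, and perhaps 3 μg enters the rat, against systemic doses of milligrams per kilogram.

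Next I picture a relay neuron. It has had a day to recover from insertion and two hours of steady perfusion, and it meets only diluted DMSO, which the vehicle session matches. During non-REM sleep it hyperpolarises and its T-type channels become available, so the drug finds it in the relevant state. Comparing scored non-REM epochs keeps altered sleep time from masquerading as slowing.

With good placements, I would read a slowing of about a fifth relative to vehicle as evidence that thalamic T-type channels help set delta frequency in natural sleep. I'd describe it as block in and immediately around the ventrobasal complex. Spread limits a claim about that nucleus alone, but is unlikely to undermine the thalamic conclusion.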